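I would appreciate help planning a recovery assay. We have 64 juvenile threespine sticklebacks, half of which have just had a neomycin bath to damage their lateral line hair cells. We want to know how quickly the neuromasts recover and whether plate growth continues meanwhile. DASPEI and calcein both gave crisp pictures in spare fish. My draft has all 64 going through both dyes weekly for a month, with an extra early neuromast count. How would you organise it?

Your counts arise when hair cells take up DASPEI, so a dark position can mean either an unrecovered neuromast or failed staining. Repeated DASPEI reportedly makes labelling unreliable in sticklebacks, which could masquerade as slow recovery. Crisp first pictures cannot exclude that, so use new fish for every count.

1. In each treatment, house eight fish singly for plate growth. Give them calcein alone each week (0.2%, 10 minutes, two washes), and image under light anaesthesia.
2. Divide the other 24 among six time points, placing several in the first week because hair cells can return quickly.
3. Stain each set with calcein one or two days before its time point. On the day, use 0.025% DASPEI for 15 minutes, rinse, image and remove those fish from the experiment.
4. Express recovery as the mean treated count divided by the mean count in same-day controls with similar plate numbers. This yields a group curve.

The concern has not been quantified, and labs report differing experiences. Before attempting individual curves, restain untreated fish on your entire timetable and compare them with stage-matched siblings stained just once.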